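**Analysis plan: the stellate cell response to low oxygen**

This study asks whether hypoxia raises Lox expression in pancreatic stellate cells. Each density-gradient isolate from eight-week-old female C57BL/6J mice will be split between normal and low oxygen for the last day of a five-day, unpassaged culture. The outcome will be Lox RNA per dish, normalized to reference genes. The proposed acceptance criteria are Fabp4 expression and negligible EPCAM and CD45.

**Working assumption.** We will treat unsorted isolates as mixed, because such cultures contain mesothelial cells. These express Fabp4 RNA and generally lack EPCAM and CD45, so the proposed criteria cannot assign a Lox change to fibroblasts.

**Composition.** Both oxygen arms will have companion chamber slides, fixed at RNA harvest in 4% paraformaldehyde for 15 minutes and permeabilized in 0.4% Triton X-100 for 5 minutes. GPM6A and SCA1 antibodies will be applied overnight at 4°C, followed by secondaries for 2 hours at room temperature, alongside a mesothelial positive control. We will report GPM6A-positive mesothelial cells and SCA1-positive fibroblasts as percentages of all nuclei.

**Selection.** Part of every fresh isolate will be sorted for retinoid-positive, F4/80-negative, SCA1-positive cells to select against mesothelium. Since sorting may activate cells, sorted hypoxic cultures will be compared with sorted controls.

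**Primary comparison.** Unsorted results will be labelled as mixed-culture responses. The stellate cell conclusion will rest on the within-isolate Lox difference in sorted cultures, presented with their day 5 counts.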